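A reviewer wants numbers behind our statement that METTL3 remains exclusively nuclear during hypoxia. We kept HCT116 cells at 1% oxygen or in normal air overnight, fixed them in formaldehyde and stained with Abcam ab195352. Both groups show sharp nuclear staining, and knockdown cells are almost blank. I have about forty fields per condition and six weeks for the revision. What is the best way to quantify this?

Those fields cannot support "exclusively nuclear." With ab195352, cytoplasm tends to look empty whether or not it contains METTL3. Blank knockdown cells show that the staining is specific, but leave open whether it is complete.

Spend the revision on a repeat with Proteintech 15073-1-AP, which stains both locations.

1. Optimize its dilution against knockdown cells in each compartment.
2. Establish a sample with cytoplasmic METTL3. Try 5 mM aspirin and 3 mM nicotinamide for 24 hours, but verify the effect, since that recipe comes from breast cancer cells.
3. Immunoblot whole lysates and both fractions from all conditions, with purity controls. Your current antibody is fine for this.
4. If practical, compare anti-tag and anti-METTL3 patterns in depleted cells expressing tagged protein.
5. After the positive sample stains correctly, report each cell's background-subtracted nuclear mean, cytoplasmic mean and their ratio.

These checks also test the antibody difference itself, which rests on one lab's observations. Keep your claim only if images and fractions both support it. Should the reagent not arrive, answer the reviewer with fractionation.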